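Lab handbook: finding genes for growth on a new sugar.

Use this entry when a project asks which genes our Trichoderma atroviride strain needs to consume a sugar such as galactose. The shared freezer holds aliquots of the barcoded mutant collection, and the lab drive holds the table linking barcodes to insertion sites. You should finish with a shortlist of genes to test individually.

1. Commit to harvesting new conidia from agar. Their replicate scores correlate at roughly 0.6, while flask biomass can fall to roughly 0.1, possibly because hyphae do not remix.
2. Revive an aliquot on rich agar containing amino acids, nucleobases, and vitamins, which helps retain auxotrophs. Freeze some fresh conidia as the input.
3. Plate the remainder on minimal medium with 1% galactose and, separately, 1% glucose. Glucose exposes general sporulation defects.
4. Allow about 84 hours at 28 °C, then mix each replicate's spores so that the sequenced DNA represents the whole harvest.
5. Discard insertions outside the central 90% of coding regions, which may spare function. Drop barcodes under three reads and genes under twenty, totaled over compared samples.
6. Average log2(output fraction / reference fraction) by gene. Shortlist values below −1.5, with value/standard error below −3, against both input and glucose.
7. Check replicate correlations and known pathway mutants before expanding, because this procedure has limited validation. Do not use it if the sugar blocks sporulation or your question concerns submerged growth.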